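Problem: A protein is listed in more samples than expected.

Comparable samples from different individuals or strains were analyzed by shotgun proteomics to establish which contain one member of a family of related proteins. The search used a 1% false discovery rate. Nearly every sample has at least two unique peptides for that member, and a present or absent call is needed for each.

Action: Compare the strength of the same exclusive peptides across samples, ideally including a known negative. Samples without the gene can yield several such peptides, so neither a two-peptide rule for presence nor a zero-peptide rule for absence is dependable.

Separate runs: Keep peptides matching only the target. Calculate coverage as 100 × residues they cover in the sample / residues they cover in any sample. Plot this against their mean abundance and set cutoffs between the groups. Score strong, nearly complete signal as present and patchy traces as probably absent. Leave other patterns unresolved. If no groups form, report abundance.

Mixed tandem mass tag (TMT) batches: Do not use coverage. Negative channels can show about nine in ten detected peptides, probably through co-isolation and reporter interference. Compare intensities against known negatives in the same batch, allowing that positives may be only two or three times stronger.

Checks: Suspect loading or run quality if an abundant, universal family member also drops. Error rates are unknown, so confirm representative calls by sequencing or a specific antibody.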